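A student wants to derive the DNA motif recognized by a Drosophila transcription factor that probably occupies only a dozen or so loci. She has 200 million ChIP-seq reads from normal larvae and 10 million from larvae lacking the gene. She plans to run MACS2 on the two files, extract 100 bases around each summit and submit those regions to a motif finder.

**1. What could weaken her motif before the search even starts?**

The twentyfold depth gap could remove about half of her few sites. MACS2 rescales the deeper library, but this does not behave like sampling it down.

**2. How should she choose the input regions?**

She should create five random subsets near the control's depth before discarding duplicates. For 12 million reads, the fraction is 12/200, or 0.06. She then calls each against the mutant at q = 0.05. Since the loss has been documented for only one factor with older software, she also calls the entire library, and favors the subsets if they reveal more sites.

**3. How can she tell whether more sites are available without feeding noise to the motif finder?**

She reruns every subset with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length. Irreproducible discovery rate analysis of every pair identifies candidates that reliably pass 0.01. Agreement with the strict calls supports using those summits, while disagreement calls for other subset sizes. Fresh larvae are still needed for confirmation, because subsets share artifacts.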